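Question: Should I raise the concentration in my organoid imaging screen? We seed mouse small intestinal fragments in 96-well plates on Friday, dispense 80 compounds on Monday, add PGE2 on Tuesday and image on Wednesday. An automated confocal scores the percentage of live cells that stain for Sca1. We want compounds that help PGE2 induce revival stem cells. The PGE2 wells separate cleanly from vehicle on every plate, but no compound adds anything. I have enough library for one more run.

Best answer: Friday to Monday means your compounds arrive about 72 hours after plating. YAP, which drives the revival state, switches on spontaneously during roughly those hours and then fades. A compound that prolongs YAP activity but cannot start it may enhance PGE2 when added on Day 1 and do nothing on Day 3. PGE2 itself works at either age, so your clean controls cannot reveal the problem.

Keep the concentration and change the calendar.

1. Before spending library, stain untreated wells for nuclear YAP daily through Day 4. You need to dispense before the signal drops.
2. As a starting schedule, seed on Monday (Day 0) and dispense compound or vehicle on Tuesday.
3. On Wednesday, refresh treatments with or without 500 nM PGE2, using less if the response saturates. Score Sca1 among live cells on Thursday.
4. Give each compound four conditions of identical age: vehicle, compound, PGE2 and both. These account for the background from passaging.
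5. Calculate (both − PGE2) − (compound − vehicle) for each biological replicate. Consistently positive values mean a more than additive effect.
6. Include a reference enhancer, such as 500 µM melatonin, to show that the plate can detect potentiation.
7. Confirm hits by Clu expression and use a death stain. Your images may show fewer buds, but that can be reversible quiescence.
8. For hits and negatives you care about, compare Day 1 and Day 3 addition with equal exposure lengths, measuring active YAP and its targets. An effect seen only early suggests that the compound sustains existing activity.

The evidence for this timing effect is limited to one compound at high concentration in mouse organoids, and direct YAP activators or compounds using other pathways may not need the window. Step 8 checks that for yours. Meanwhile, label the first screen "no enhancement with Day 3 addition; untested during the early YAP-active window."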